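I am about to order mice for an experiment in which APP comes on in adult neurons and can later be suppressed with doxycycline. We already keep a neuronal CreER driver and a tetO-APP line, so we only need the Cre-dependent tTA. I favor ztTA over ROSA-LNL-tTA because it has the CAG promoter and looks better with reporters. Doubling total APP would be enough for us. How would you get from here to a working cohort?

Order ROSA-LNL-tTA instead. In a cross like yours it should bring total APP to two or three times baseline, which meets your goal. With ztTA you could spend months breeding correctly genotyped mice that make no detectable transgene. Good reporter performance does not ensure that every step will work with your driver and responder. The ztTA line is also said to need an outbred background.

This advice draws on a single laboratory's experience, so keep your first round small.

1. Produce roughly four mice each of nontransgenic, tetO-APP alone and converter plus tetO-APP, along with eight heterozygous triples.
2. Give half the triples tamoxifen at eight weeks. The reference regimen is 180 mg/kg intraperitoneally on five consecutive days, but it can kill mice, so establish tolerability first.
3. Collect brains two weeks later and look for human APP with 6E10, including a known positive sample.
4. Quantify Y188 signal over GAPDH relative to the nontransgenic average, and inspect untreated triples for leak.

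Scale up only when induced animals show the human band and reach your target.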